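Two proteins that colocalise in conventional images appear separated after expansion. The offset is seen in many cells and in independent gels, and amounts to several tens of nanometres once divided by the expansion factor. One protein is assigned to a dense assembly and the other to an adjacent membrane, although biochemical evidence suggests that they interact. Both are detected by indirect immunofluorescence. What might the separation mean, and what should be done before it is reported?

The separation may be real, since interacting proteins can have epitopes tens of nanometres apart. However, primary and secondary antibodies add up to about 20 nm per target when applied before expansion, and dense assemblies may label only at their surface. The assembly and membrane may also expand by different factors, which could create or distort an offset, so dividing by the gel factor need not give the native distance. Reproducibility excludes none of these biases.

Before reporting it:

- Correct chromatic shift with multicolour beads, swap fluorophores, and label one target in both colours to establish your error floor.
- Stain after expansion, ideally with nanobodies or antibodies against other epitopes.
- Check local expansion against a known dimension of the assembly itself, with stronger denaturation if it is underexpanded.
- Confirm by STED or STORM on unexpanded cells.

If it persists, report a distance between epitopes, with its uncertainty and both the local and gel factors. Such a distance remains compatible with interaction.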